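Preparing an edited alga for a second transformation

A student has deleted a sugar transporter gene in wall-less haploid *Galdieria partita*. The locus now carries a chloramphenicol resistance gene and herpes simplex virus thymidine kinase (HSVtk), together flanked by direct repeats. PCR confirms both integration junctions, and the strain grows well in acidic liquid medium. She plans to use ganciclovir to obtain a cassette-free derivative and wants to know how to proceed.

Cassette-free cells arise when the two repeats recombine and remove the DNA between them. This happens rarely, so the remaining cells must be eliminated. HSVtk makes that possible by converting a supplied drug into a harmful product inside the cells that retain it.

The procedure fails if the drug merely slows those cells. That is the case in *Cyanidiococcus yangmingshanensis*, where ganciclovir has little effect on CAT–HSVtk strains. That alga calls for 5-fluoro-2′-deoxyuridine at 10 µg/mL, which kills most carriers within a week and allows recombinants to emerge at about three weeks. The student's organism, however, is *Galdieria partita*, in which ganciclovir works. She should follow her plan.

1. Transfer the strain to acidic medium without chloramphenicol, so that cells losing the resistance gene can live.
2. Add ganciclovir at the concentration given in an established *G. partita* protocol. If the strain or medium is new to the laboratory, bracket that concentration with twofold steps.
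3. Set up an untreated culture of the edited strain, along with treated and untreated wild type. These controls distinguish HSVtk-dependent inhibition from general toxicity or a poor inoculum.
4. Check that the drug suppresses the edited strain while wild type survives. Continue incubating until survivors grow out, without assuming that the *Cyanidiococcus* timetable applies.
5. Isolate individual clones, because the recovered population may be mixed.
6. Test each clone by PCR. Flanking primers should give the shorter product expected after excision, and cassette-specific primers should give none. Include the marked parent as a positive control for the cassette reaction.
7. Confirm that the clones are again sensitive to chloramphenicol. A mutation in HSVtk can permit survival while leaving the resistance gene in place.

A clone that passes both the PCR and sensitivity tests is ready for the second transformation.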